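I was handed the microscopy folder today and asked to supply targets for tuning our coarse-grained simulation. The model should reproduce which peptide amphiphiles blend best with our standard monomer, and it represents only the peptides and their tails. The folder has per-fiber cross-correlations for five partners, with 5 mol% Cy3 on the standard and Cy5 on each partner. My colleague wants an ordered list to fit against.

I should build the targets from unlabeled fibers and request images with the dyes reversed. Switching even dilute labels can change correlation means and distributions unpredictably, so I could otherwise fit dye effects into our peptide parameters.

I will look for circular dichroism that departs from the composition-weighted pure signals, and for the two monomers' deuterium exchange kinetics converging in mass spectra. Their agreement gives me a qualitative order, without block lengths. The images count as support only if both assignments match that order and differ much less than the partners do.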